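If you studied how yeast membranes are tethered together, you would probably assume that artificial vesicles suited to one tethering complex, HOPS, would suit its cousin CORVET. But CORVET needs roughly five to ten times the customary amount of a signalling lipid, so perfectly good protein can look dead. A recipe inherited from an undemanding subject makes a demanding one seem incapable.

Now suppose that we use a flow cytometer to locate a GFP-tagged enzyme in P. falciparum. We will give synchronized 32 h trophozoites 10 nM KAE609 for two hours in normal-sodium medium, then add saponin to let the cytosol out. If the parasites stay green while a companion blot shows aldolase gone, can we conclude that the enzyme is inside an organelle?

Notice whose behaviour certifies the conditions: a different protein's, and its threshold may be lower than our target's. Aldolase is our HOPS, the drug is our lipid, and the enzyme may be our CORVET. The cytometer would count unreleased cytosolic fluorescence as organellar.

On blots, a cytosolic enzyme can partly remain even at 100 nM and vanish at 1 µM, although nobody knows why. For cytometry, treat that as a suspicion to test. Use saponin validated for drug-dependent aldolase release, and revisit stage and lot if aldolase lingers. Run vehicle, 100 nM and 1 µM for two hours, including a deliberately cytosolic version of the enzyme and a soluble mitochondrial reporter. At 1 µM, the first should fall to background and the second should persist. Only then interpret your green parasites.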